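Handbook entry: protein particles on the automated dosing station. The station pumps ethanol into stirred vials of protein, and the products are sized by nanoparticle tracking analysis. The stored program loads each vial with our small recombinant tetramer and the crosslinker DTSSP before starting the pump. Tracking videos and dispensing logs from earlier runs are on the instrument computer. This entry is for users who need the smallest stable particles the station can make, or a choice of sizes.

Remove DTSSP from the loading step. Although it might seem to arrest growth, more DTSSP during ethanol addition can give larger particles. The likely, untested reason is that it permanently joins crowded clusters that would otherwise separate.

1. Load 1 mL of protein at about 3 mg/mL in phosphate-buffered saline without crosslinker. This omission matters most for size.
2. Dispense 4 mL of absolute ethanol at 1 mL/min, stirring at 600 rpm at room temperature, to assemble the particles.
3. Spin at 15,000 × g for 15 minutes and remove the supernatant, so that fixation happens away from ethanol.
4. Sonicate into 1 mL of amine-free buffer, because amines consume DTSSP. Include any coating protein now, at about 3 mg/mL, to fix core and shell together.
5. Add DTSSP to 5 mM and stir for one hour at 4 °C to stabilize the particles.
6. Stop the reaction with 30 mM Tris, pH 7.4, for 15 minutes.
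7. Spin at 20,000 × g for 30 minutes at 4 °C to remove spent reagent, then sonicate into buffer. Expect diameters of roughly 200 nm.
8. Track all samples in the same aqueous buffer so that their distributions are comparable. Use electron microscopy to tell large particles from clumps.
9. Measure protein recovery, since unfixed cores may redissolve. If they do, restore the lowest early dose that preserves them.
10. Check for monomers on a reducing gel to confirm that fixation is reversible.
11. For larger sizes, titrate DTSSP into the loading step at 4:1 ethanol. Molar excess per subunit is DTSSP (mM) × subunit mass (kDa) ÷ protein (mg/mL). Run replicates beside a baseline fixed only afterward, because the trend rests on one protein and one crosslinker.
12. Try one lower and one higher ethanol ratio. Expect little change, although the ratio may matter more near the precipitation threshold.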